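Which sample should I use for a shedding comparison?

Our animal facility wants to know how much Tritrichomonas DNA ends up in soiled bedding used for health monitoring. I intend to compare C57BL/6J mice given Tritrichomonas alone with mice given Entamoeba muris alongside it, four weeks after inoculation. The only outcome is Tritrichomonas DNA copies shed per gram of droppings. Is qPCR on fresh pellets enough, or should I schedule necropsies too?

Pellet qPCR is the usual first choice, and it is right for you. It misleads when people use it to explain ileal tuft cell transcripts, since this co-infection lowers cecal Tritrichomonas without lowering fecal copies, and those transcripts follow the cecal load. Your outcome is shed DNA, so droppings are exactly the material you need.

Weigh each mouse's pellets, extract the DNA, and run 18S qPCR against an amplicon standard curve. Compare copies per gram between groups and describe the result as DNA shedding. Go ahead with pellets and skip the necropsies.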